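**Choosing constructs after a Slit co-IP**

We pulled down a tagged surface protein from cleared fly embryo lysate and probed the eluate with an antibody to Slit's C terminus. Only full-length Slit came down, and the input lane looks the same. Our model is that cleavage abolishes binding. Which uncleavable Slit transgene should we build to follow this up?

**Best answer**

Hold off on cloning. With no fragment in your input, you haven't tested its binding or measured cleavage. For unexplained reasons, labs find it either around 80 kDa without collagenase or around 40 kDa after digestion, so check both positions yourself, plus the 150 kDa N-terminal product. If it's still missing, blot the embryo dissociation medium and a hot SDS pellet extract, and compare dissociated cells with and without collagenase for possible matrix retention. Repeat the pull-down once the input contains the fragment, remembering that digestion might alter binding.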